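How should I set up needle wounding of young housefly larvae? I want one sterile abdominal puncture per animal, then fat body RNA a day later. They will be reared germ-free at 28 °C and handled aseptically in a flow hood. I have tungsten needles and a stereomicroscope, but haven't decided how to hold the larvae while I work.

Stray infection is the usual concern, but germ-free animals and aseptic handling cover that. I'd think more about piercing a body that holds its shape by fluid pressure. Once the wall is breached, that pressure can push soft organs through it. Your maggots could lose the fat body you want, leaving fewer samples and expression changes that reflect organ damage.

In early third instar Drosophila, puncturing in PBS regularly brings out gut and fat body, whereas puncturing under mineral oil keeps them inside. The evidence is qualitative and the reason unknown, so for houseflies it is only a lead to test.

Wound one small batch in PBS and another under sterile mineral oil on stacked parafilm. Start with 50 µL, adding enough to cover the site, and prick the side of the rear abdomen. Hold each batch in its liquid on ice for ten minutes, count protrusions, and return them to food. Count survivors the next day, and adopt oil if it leaves more alive and intact.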